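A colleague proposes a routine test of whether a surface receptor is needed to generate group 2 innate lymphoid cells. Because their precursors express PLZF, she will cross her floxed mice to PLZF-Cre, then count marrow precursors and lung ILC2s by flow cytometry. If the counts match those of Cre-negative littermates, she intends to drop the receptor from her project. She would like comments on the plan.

A normal count argues against a requirement only if the protein was absent when the cells might have needed it. Cre expression does not establish that absence. In thymic iNKT cells, PLZF-Cre deletion of Il2rb is delayed and partial, leaves receptor behind, and yields normal populations, although germline deletion causes a steep loss. It is not established whether her gene does the same in ILCs, so the plan needs a small pilot.

She should stain for the receptor on PLZF-expressing precursors, immature marrow ILC2s and lung ILC2s from both genotypes, with a background control for each population. Dividing background-subtracted conditional intensity by background-subtracted littermate intensity gives the share remaining at each stage. Staining only lung cells would not do, because they could have lost the receptor after it had served its purpose.

If nearly all cells lack it from the precursor stage onward and counts are normal, she can drop it as a requirement for the later steps. If it persists, she should keep the candidate and try mixed chimeras made with knockout and wild-type marrow.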